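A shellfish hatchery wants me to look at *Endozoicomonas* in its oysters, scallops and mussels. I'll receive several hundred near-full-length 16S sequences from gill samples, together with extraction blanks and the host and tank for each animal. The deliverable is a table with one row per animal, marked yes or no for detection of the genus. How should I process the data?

Hundreds of sequences, several hosts and this particular genus make me think of the trouble with host-specific clades. Likelihood, parsimony and Bayesian 16S trees of that size disagree on around two-thirds of their splits, even when restricted to one gene copy type. If I were claiming that scallops and their relatives had their own lineage, I'd keep one type as a precaution, build all three trees, and require the clade to appear in each.

But my table only records whether the genus was detected. An animal gets the same yes wherever its sequence sits within *Endozoicomonas*, so rearranging those internal branches can't change a row. Divergent copies don't call for filtering either, since any copy assigned to the genus counts as a detection. Discarding the less common types could even erase an animal's only positive sequence.

So I'll do the ordinary things: filter for quality, remove chimeras, inspect the blanks, and classify against a standard reference database at genus level. Then I'll mark each animal as detected or not detected, without building any trees.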